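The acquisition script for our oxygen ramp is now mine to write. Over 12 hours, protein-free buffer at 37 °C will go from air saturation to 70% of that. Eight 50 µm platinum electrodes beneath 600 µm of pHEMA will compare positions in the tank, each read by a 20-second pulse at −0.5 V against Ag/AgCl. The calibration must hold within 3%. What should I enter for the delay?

I could just estimate how long oxygen takes to diffuse back and enter a few minutes. But that treats a measurement involving a chemical reaction as fully reversible. Consumed material comes back, while a change to the sensor's own materials may persist, so that each reading inherits the effects of all the earlier ones.

On these electrodes the inheritance is a larger current: around 65% more after a day at 2-minute spacing, versus 3% at hourly spacing. Whether reactive intermediates cause it by altering the pHEMA remains open. Twelve hours at the fast rate could add about 30%, cancelling most of my ramp. Heavily pulsed sensors also drift unequally, so I might map differences across the tank that don't exist.

I'll therefore decide how many pulses I can afford and work backward. At approximately 0.1% each, 3% permits 30 pulses in 720 minutes, making 24 minutes the shortest delay. That scaling rests on thin evidence, and the ramp is slow, so I'll enter 60 minutes.

If we want half-hourly points, I'll first run three sensors at 30 minutes and three at 60, for 12 hours at fixed oxygen and temperature. I'll regress the mean magnitude from each pulse's final 5 seconds against time, and allow the shorter delay only if all three sensors using it stay within 3%.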